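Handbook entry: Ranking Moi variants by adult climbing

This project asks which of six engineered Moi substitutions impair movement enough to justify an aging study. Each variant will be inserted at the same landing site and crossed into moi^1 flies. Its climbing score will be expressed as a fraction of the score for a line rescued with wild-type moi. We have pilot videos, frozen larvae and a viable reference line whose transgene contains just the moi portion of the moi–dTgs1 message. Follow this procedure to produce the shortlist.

1. Rebuild the reference and all variants in a fragment that also carries intact dTgs1 in its natural position. This matters most to the ranking. The moi^1 chromosome yields only about half the usual dTgs1, and moi alone does not replace it. The existing reference may therefore perform poorly enough to mask a variant's effect. Catalytically dead dTgs1 is no remedy.

2. Drive every construct with the tubulin promoter at the common site. This promoter supports rescue, whereas a native one would need validating first.

3. Measure dTgs1 on replicated westerns of wild type, unrescued mutants, both references and each variant line. Use larvae collected before the mutants die. Calculate (dTgs1 / loading control) for each sample and divide by the wild-type value. Recovery with both genes, but not with moi alone, confirms the second deficit. Include the variants because a new substitution could also disturb the shared message.

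4. Record wing expansion for all emerging adults, and check larval contraction frequency. Choosing only well-formed flies before scoring would make a partial rescue look complete.

5. Compare wild-type flies carrying zero, one and two copies of the complete construct, alongside insertion-site controls. One or two copies are compatible with survival, but strong dTgs1 overexpression can be lethal in some conditions.

6. Test the new reference against background-matched wild type of the same age and sex in the climbing assay. Support for this design comes from one allele and does not extend to adult climbing. Resolve any shortfall before proceeding.

7. Divide each variant's mean climbing score by that of the validated reference, using independent vials as replicates, and rank the ratios with their uncertainty. Do not reuse the pilot videos as the denominator, because a low reference inflates the ratios.

8. Shortlist variants that reproducibly climb poorly. Flag any with reduced dTgs1, since their impairment cannot yet be assigned to Moi alone.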